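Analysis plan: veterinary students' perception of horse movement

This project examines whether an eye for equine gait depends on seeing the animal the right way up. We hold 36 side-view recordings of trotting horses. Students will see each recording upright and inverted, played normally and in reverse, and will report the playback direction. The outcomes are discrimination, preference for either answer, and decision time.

A horse with its hooves in the air looks wrong however the video runs. In a fully shuffled session, that impression could spill into direction judgments, while repeated flips could slow inverted trials. We would then mistake scheduling effects for gait perception.

Students will therefore complete two single-orientation blocks separated by a pause, with half receiving each order. Every block will present the 36 recordings once in each direction, in random sequence. Answers will follow the end of the video.

We will score each student's blocks separately. Sensitivity is d′ = z(H) − z(F), and criterion is c = −[z(H) + z(F)]/2. H and F denote the fractions of normal and reversed videos labeled "forward", and z is the standard normal quantile function. Models of d′, c and log decision time will include orientation, order and their interaction. A criterion reliably below zero will indicate a "forward" preference.

This precaution comes from talking faces and is untested for horses. If recruitment allows, we will randomize students between this schedule and an equally long shuffled one, then test whether orientation effects differ between schedules.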